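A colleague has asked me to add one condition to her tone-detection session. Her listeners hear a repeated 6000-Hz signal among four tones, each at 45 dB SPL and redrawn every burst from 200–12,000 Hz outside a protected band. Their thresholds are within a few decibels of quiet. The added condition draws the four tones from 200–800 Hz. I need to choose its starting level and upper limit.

The natural first move is to reuse her staircase settings, and here that is right. I would allow roughly 20 dB extra if the random tones were being confined to a few octaves surrounding the signal, where they make it hard to pick out. These stop at 800 Hz, nearly three octaves below it. At this modest level they should cause little confusion or energetic masking. I'll keep her starting level and limit, run the usual tracks, and subtract each listener's quiet threshold, expecting a difference near zero.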